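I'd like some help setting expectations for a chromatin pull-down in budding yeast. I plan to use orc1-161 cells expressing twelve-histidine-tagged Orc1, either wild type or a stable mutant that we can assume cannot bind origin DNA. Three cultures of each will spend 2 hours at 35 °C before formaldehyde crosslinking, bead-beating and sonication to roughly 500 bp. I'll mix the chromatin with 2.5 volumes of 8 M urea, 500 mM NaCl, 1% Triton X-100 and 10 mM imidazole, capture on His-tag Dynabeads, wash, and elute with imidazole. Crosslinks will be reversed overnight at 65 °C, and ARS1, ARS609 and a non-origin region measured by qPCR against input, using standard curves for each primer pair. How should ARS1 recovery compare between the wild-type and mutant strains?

You should expect clearly more ARS1 from the wild-type strain. Tagged wild-type Orc1 will be crosslinked at the origin, and both the crosslinks and His-tag capture tolerate urea. The mutant protein will be captured too, but without origin DNA attached. Any residual Orc1-161 at ARS1 is untagged and will not be specifically recovered.

What could obscure this is chromatin reaching the beads independently of the tag, either by sticking directly or through naturally histidine-rich yeast proteins. To erase the difference, that background would have to swamp the specific signal, and to mimic binding it would have to favour origins in just one strain. Neither is likely. Your mixture contains roughly 5.7 M urea, 360 mM added NaCl, 0.7% Triton and 7 mM imidazole, which will suppress much of the sticking. Both strains share the remaining sources of background, and the non-origin region measures it in every sample. The non-binding mutant also gives you the background at ARS1 itself. A shared baseline will reduce the fold difference somewhat without changing its direction.

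The straightforward expectation holds. As a percentage of input, wild-type ARS1 recovery should stand well above the non-origin region, plausibly severalfold or more, although the exact size depends on crosslinking and washing. Mutant ARS1 recovery should be low but detectable, close to its non-origin value, giving an ARS1-to-control ratio near one.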